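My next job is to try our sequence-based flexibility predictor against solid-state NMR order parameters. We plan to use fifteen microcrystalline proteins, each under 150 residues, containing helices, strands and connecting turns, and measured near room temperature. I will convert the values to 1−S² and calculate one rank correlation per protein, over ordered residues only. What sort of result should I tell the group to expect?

Before guessing a number, I should ask how much comes free. These residues fall into broad classes that are easy to guess and that differ in the measured quantity. With data like that, getting the class right gets much of the ranking right, without any finer knowledge.

Here, turns and loops generally move more than helices and strands, even in ordered regions. I therefore expect a positive correlation, and I expect the group to read too much into it. Crystal packing may damp some loops, so I can't say how large the free share will be.

The result that counts is whether we outscore the rule that coil exceeds strand and strand exceeds helix. I will code PSIPRED predictions as 3, 2 and 1 respectively, score them on the same residues with tied ranks averaged, and put the fifteen paired differences through a Wilcoxon signed-rank test. I will warn everyone that the margin could be nil. Against solution ensembles, even simulation from a known structure reaches only about 0.7, so I will also score CABSflex to find a realistic upper reference for these samples.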